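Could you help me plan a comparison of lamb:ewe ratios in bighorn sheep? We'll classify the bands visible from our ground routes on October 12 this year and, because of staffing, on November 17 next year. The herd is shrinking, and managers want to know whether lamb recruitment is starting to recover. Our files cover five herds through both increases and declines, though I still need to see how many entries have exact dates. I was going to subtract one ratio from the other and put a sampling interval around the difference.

Your interval also needs to allow for the 36 days between survey dates. Although no lambs are born in autumn, a later partial count need not give a lower ratio. Newfoundland caribou surveyed during population growth average about 10 more calves per 100 cows for each month later, possibly because females with young are slower to rejoin visible groups. Little or none of that appears in their subsequent decline. I would not presume that either result transfers to sheep, so check your herd even though it is shrinking.

1. Ask whether both counts can be made on the same date. That removes the gap and is worth more than any calculation below.

2. If they cannot, collect every dated ratio in your files and separate periods of growth from periods of decline.

3. For each period, regress lambs per 100 ewes on day of year, with a herd term and a linear year trend. Use the decline fit for the present comparison.

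4. Multiply the lower and upper 95% confidence limits of the daily slope by 36. Keep both products even if the interval includes zero, since a poorly estimated slope can still be large.

5. Choose a reference day inside your sampled dates, such as October 30, and calculate adjusted ratio = observed ratio − slope × (survey day − reference day). Repeat with each limit. Present the whole range, as the single adjusted figure may be no better than the raw one.

6. If too few entries have dates, substitute two rough trial values of 3 and 20 added lambs per 100 ewes over 60 days. For your gap, these become about 2 and 12.

7. Put your sampling interval around the adjusted difference at each end of the range.

Tell the managers that the ratio has improved only if both intervals lie above zero. Otherwise, report that recovery has yet to be shown, and set the following count for October 12.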